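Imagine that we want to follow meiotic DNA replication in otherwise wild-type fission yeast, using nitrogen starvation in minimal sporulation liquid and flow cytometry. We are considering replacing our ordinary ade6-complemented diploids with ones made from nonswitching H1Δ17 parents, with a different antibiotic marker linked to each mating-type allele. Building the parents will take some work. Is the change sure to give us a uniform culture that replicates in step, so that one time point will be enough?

No. You will get a more uniform culture, but the method does not ensure synchrony.

Think about what it replaces. Selection at ade6 does nothing to hold both mating-type alleles in a cell. On starvation, ordinary diploids can include cells that fail to express both types, cells that mate, and cells that respond out of step. The first two probably arise from mat1 instability, although haploids from premature meiosis could contribute. On a histogram, a cell that never entered meiosis resembles a blocked one, and a fused pair resembles a replicated one. How often that changes a conclusion is not established.

Otherwise wild-type H1Δ17 diploids activate both mating types more uniformly, do not mate, and sporulate within 24 hours. You can analyze every nonclumped cell. To obtain them, mate the parents on malt extract, streak the next day onto yeast extract with both antibiotics, and pick double-resistant clones. Keep the double selection, because some of the benefit may come from it.

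So build the strains for your new project, confirm meiosis under the microscope, and still collect a full time course.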